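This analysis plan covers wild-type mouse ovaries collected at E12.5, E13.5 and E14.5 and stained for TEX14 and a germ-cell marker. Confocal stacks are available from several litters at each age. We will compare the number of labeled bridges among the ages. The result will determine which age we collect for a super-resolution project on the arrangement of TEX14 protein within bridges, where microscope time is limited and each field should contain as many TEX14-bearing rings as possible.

Most people would begin by counting TEX14-positive bridges at each age and choosing the age with the most, and that is what we will do.

Such a count misleads when it stands for all bridges or for germ-cell connectivity. Because TEX14 is recruited gradually, about half of bridges lack it at E12.5, whereas few do at E14.5. A question about connectivity would require counting with RacGAP and treating TEX14 as a separate maturity score. Here, however, the objects we need are the TEX14-bearing rings themselves. An unlabeled bridge offers nothing to image, and a gain in labeled rings is equally useful whether it comes from recruitment or from new bridges. The existing stain measures the right quantity.

1. We will use stacks acquired with matched settings and z-steps of 0.5 µm or less, which is adequate for rings about 1 µm wide.
2. We will select equal-sized volumes by systematic random sampling, within the depth that the super-resolution microscope can reach, and code the files to conceal age.
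3. A scorer will count every TEX14 ring, partial ring or side-view bar lying between two germ cells, checking adjacent planes to reject debris and avoid duplicates.
4. Partial and complete rings will both be included, and their numbers will be recorded so that the imaging team knows which forms to expect.
5. For each ovary, we will divide the total count by the sampled volume. Multiplying this density by the volume of one super-resolution field will give the expected yield per field.
6. We will summarize yields by age with confidence intervals, treating embryos as replicates and accounting for litter.

We will select the age with the highest yield, using ease of dissection to settle a near tie. The graph will be labeled "TEX14-positive bridges per volume," and no adjustment or additional staining is needed.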